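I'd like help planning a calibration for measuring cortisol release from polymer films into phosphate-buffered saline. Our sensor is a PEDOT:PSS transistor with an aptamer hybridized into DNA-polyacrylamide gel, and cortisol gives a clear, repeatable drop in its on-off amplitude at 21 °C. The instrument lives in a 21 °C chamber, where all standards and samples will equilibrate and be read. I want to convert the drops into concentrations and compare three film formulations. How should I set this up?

An ordinary calibration at 21 °C is all you need. Cortisol signals on these gels can fade or reverse with warming, which matters when a sensor will be used at other temperatures or when an aptamer is about to be rejected for giving no response. Yours responds clearly at the only temperature at which it will be read, so characterizing it elsewhere would not change your results.

1. Prepare a blank and about eight cortisol standards in the saline used for the films. Space them logarithmically from barely detectable to near saturation. Extend well above the solution dissociation constant, as immobilization can weaken apparent affinity, and keep any cosolvent the same throughout.

2. Let the device and solutions equilibrate in the chamber, and wait for a steady baseline amplitude, A0.

3. Read the standards from low to high with the same voltages and incubation time. Calculate each fractional drop as R = (A0 − A)/A0, where A is the amplitude with cortisol. Repeat on at least three devices.

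4. Run vehicle-only and nonspecific DNA controls, which should stay flat. Include buffer from a cortisol-free film of each formulation, to catch anything else that leaches out and affects the reading.

5. Fit R = Rmax × c/(K + c), where c is concentration, Rmax is the plateau and K is the apparent dissociation constant. Check that the residuals show no trend. Calibrate each device batch separately, because amplitudes may differ.

6. Read your samples in the same way and calculate c = K × R/(Rmax − R). Dilute and reread any that lie near the plateau, then multiply by the dilution factor. Include an independently prepared midrange standard in every session to check for drift.

Go ahead with the single-temperature curve, read a larger drop as more cortisol, and compare the three formulations on that basis.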